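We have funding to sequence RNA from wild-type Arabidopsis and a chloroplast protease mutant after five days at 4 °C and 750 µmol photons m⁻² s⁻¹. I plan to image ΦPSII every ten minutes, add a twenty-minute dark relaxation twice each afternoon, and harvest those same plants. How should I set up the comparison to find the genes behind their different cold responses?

A gene list from that schedule could mistake responses to measurement for responses to cold. Saturating pulses given more often than hourly can substantially inhibit chilled plants, however little light they contribute, and long daytime darkness may add further stress. Wild-type controls won't cancel this, because the mutant may be more sensitive to both.

Change the imaging first. Take Fv/Fm before dawn and ΦPSII = (Fm′ − F′)/Fm′ once every 60 minutes. Cut dark relaxation to two minutes, or omit it if you don't need quenching components.

Support for these limits is only anecdotal, so test them before paying for libraries. Give extra plants of both genotypes identical cold and light, out of reach of the daytime flashes. Compare their predawn Fv/Fm with the imaged plants' each day, and their ΦPSII once on day five. If imaging depresses either genotype, rerun with a longer interval.

Then harvest replicated cold plants and warm controls at the same time of day, and test each gene for a genotype-by-temperature interaction, controlling the false discovery rate.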